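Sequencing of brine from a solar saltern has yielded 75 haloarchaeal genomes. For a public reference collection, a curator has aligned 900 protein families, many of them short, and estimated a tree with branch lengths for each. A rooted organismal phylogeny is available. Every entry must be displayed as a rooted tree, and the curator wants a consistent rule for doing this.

Gene histories arise through speciation, duplication, loss and transfer. When transfers are scarce, a wrong root usually requires extra events, so the cheapest reconciliation is informative. Price losses at 1, duplications at 2 and transfers at 5. This roots better than pricing transfers at 3, even when they are common. Cheap transfers may excuse wrong roots, although that explanation is untested.

As transfers accumulate, the topology retains less organismal history, and the cheapest root slides tipward. Errors from short alignments further obscure it.

Elapsed time, however, survives transfer. Under an approximate clock, the ancestor a of leaves i and j lies halfway along their path, making 2d(a,i)/d(i,j) − 1 nearly zero, where d denotes path length. Minimizing its root mean square across pairs gives the minimal ancestor deviation root.

The rule is thus to compute that root first, reconcile, and count transfers. Replace it with the 1/2/5 root only at about five transfers per hundred leaves or fewer, or ten for almost error-free trees. Mark strongly unclocklike families as uncertain.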